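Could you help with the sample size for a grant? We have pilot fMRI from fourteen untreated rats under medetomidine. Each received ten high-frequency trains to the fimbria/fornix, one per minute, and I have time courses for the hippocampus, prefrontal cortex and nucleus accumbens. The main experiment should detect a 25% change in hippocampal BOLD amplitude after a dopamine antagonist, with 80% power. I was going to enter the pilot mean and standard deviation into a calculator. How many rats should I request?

Look at each rat's first hippocampal response before calculating anything. In about half of such sessions it stays elevated long after the train, probably because of afterdischarges. Those sessions also have larger late hippocampal responses and can have weaker prefrontal ones, so deleting train one or correcting baselines still leaves two populations. Your pooled standard deviation would include the gap between them.

1. Divide each hippocampal trace by its initial baseline, without filtering away sustained elevations.
2. Plot first-response recovery times and put a cutoff between the two clusters. Give every region that session's label. If there is only one pattern, keep the rats together.
3. Calculate each response as 100 × (signal / baseline − 1), using the preceding 12 seconds. Average trains five to ten into one value per rat and region. Examine train one separately.
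4. Check that splitting shrinks the spread after train one and that moving ambiguous sessions changes little.
5. Within each class, calculate n ≈ 16 × SD² / Δ² per arm, where Δ is 25% of that class's mean. Refine this with a t-based calculator, and try larger SDs because your pilot is small.
6. Request about twice the larger n per arm, plus a margin for uneven splits. You cannot preselect rats, since they can switch class between scans.

In the main experiment, classify every scan blind to treatment. Fit amplitude ~ treatment × class and compare time to peak too. If only the prolonged class is large enough, restrict the comparison and conclusions to it.

Commit to reporting class counts and the comparison using all rats. A drug that changes afterdischarge probability would be a finding in itself and could bias comparisons within a class, and small groups cannot exclude that.

The evidence for this split comes from small groups and BOLD is an indirect marker, so budget for electrophysiological confirmation if you can.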